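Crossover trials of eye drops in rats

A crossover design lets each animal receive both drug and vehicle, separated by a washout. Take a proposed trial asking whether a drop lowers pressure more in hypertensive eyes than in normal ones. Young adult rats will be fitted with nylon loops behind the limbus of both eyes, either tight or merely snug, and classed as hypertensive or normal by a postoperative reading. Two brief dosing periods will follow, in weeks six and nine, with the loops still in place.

A classification made at surgery is out of date by the first dose. Snug loops that initially leave pressure unchanged produce sustained hypertension in about half of eyes within three to five weeks. This is established in Long Evans rats, and other strains should be monitored on the same assumption. Crossing over does not correct it, because the supposedly normal group carries its hypertensive eyes into both periods, blurring any difference in drug response between groups.

Control loops should therefore be tied with visible gaps between thread and conjunctiva. Hypertension is then less frequent, but it still occurs, so every eye must be followed.

After a week of alternate-day habituation to rebound tonometry, pressure is recorded at baseline, two minutes after tying, and weekly in awake animals between 10 am and noon. Duplicates within 2 mmHg are averaged, and otherwise the median of three is used. In dosing weeks, the monitoring reading precedes the first drop, so that treatment cannot hide a rise. At the end of week nine, retain in the normal group only eyes with at least 80% of these readings below 20 mmHg.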